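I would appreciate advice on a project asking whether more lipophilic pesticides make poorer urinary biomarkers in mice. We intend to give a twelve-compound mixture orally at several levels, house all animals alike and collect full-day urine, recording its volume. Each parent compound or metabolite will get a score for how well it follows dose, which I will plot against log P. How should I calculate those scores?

Score concentration first, and avoid converting the whole panel to amount by default. In uniformly housed rats given mixed pesticides, conversion slightly helps most polar metabolites but reportedly harms the fit of parent compounds and some metabolites. If mice do the same, your choice of units could alter the trend with log P, so check it directly.

Calculate amount as concentration times volume, using per-kilogram volumes and amounts if weights vary. Plot volume against dose, and report both measures if it shifts. If it stays level, centre log concentration and log volume on their dose-group means, then regress concentration on volume for each analyte. Try amount first only where the slope is convincingly below −0.5, the point at which conversion starts reducing log-scale scatter. Where the interval covers −0.5, treat amount as a sensitivity analysis.

Score rank correlation and adjacent-group separation as well as R². Draw your main log P figure from concentration, with the amount version beside it and any analytes that clearly benefit marked.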